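When you score viability automatically by dividing counts from two image channels, watch for small objects that register in only one. In grapevine pollen treated with modified Alexander stain, small fuchsin-stained blobs can lie beside viable grains, commonly in some cultivars, such as Muscat Ottonel. They appear in the green channel, which counts viable grains, but not in the red, which counts all grains. A shared minimum particle area, set low to keep small aborted grains, therefore risks counting blobs as viable pollen.

Any counted blob raises calculated viability, because it adds to the green count but not to the red total. One possible explanation for the blobs is cytoplasm expelled during staining, though they could instead be stain precipitate or debris. The same size filter applies either way.

Set the minimum area separately for each channel, and check the result:

1. Measure aborted grains, viable grains and any blobs across your genotypes.
2. Set the red minimum low enough to keep aborted grains, and the green minimum just below the smallest viable grain. Working grapevine settings are 60–800 pixels² in red and 100–800 pixels² in green, with circularity 0.40–1.00 in both. Derive the areas again for your optics. Even where these settings work, viable grains can be as small as 100 pixels², leaving no margin.
3. Count a few images per genotype, including the most blob-rich, with the green minimum first equal to the red one and then raised. Inspect what drops out, and compare both results with a hand count within each genotype. This shows how much bias, if any, a shared minimum causes in your material.

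The PollenCounter macro for Fiji combines these limits with channel splitting, thresholding, dilation, hole filling, erosion and watershed separation. With image contrast and saturation adjusted to distinguish viable from aborted grains, it agrees closely with hand counts across many grapevine cultivars. That accuracy belongs to the whole package, so copy it before varying its parts. Don't assume that it carries over to blob-rich samples, other species or other stains.

Red-channel totals need no blob correction, and neither does counting whole grains by eye.

If only blobs, debris or aborted grains drop out of the green count and agreement improves, keep the raised minimum. If viable grains drop out, lower it. If nothing changes and both results match the hand count, one cutoff is enough. If blobs are still counted at the highest minimum that keeps viable grains, size alone cannot remove them, so count those samples by hand.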